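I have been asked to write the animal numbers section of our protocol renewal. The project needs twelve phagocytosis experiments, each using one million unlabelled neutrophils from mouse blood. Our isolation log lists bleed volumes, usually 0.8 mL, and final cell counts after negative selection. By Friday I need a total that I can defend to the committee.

Donors per experiment equal cells required divided by the product of yield per mL and bleed volume. Our logged yields probably include an avoidable loss, though, because platelets cling to mouse neutrophils and lower their recovery. Washing will not detach them, whereas depleting them before bleeding might halve our animal numbers or better. That saving is uncertain, so I will request a pilot: intravenous anti-GPIbα at about 2 µg/g the day before collection, alongside isotype controls. If platelets drop over 90% and recovery improves without activation, I will budget from the new yield.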